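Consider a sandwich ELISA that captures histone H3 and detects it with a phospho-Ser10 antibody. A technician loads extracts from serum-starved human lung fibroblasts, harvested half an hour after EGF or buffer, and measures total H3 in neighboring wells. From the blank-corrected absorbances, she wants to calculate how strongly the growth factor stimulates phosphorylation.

Let U represent tails with S10ph alone and D those also dimethylated at lysine 9. Absorbance is aU + bD, where a and b are detection efficiencies. For many Ser10 antibodies, b ≈ 0. In starved fibroblasts, EGF raises D while U barely moves, so the change, aΔU + bΔD, is nearly zero.

Recovering D therefore requires parallel wells detected with anti-H3K9me2S10ph, verified to bind dual-mark peptide but not unmodified or singly modified peptides. Normalize each readout to total H3, then to its buffer mean. Evidence across laboratories is inconsistent, so run both antibodies to check which pool responds.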